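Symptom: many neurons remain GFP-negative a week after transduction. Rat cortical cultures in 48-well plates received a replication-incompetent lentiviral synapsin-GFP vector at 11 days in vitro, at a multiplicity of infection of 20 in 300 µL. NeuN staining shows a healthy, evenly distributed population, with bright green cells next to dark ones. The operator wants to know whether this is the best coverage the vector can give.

Reporting this as the vector's ceiling would count inaccessible neurons as untransducible.

**Likely cause:** By day 11, neurons have laid down hyaluronan-rich material that can screen out particles of this size.

**Remedy:** Repeat with hyaluronidase at a final 30 U/mL.

1. Dissolve bovine testicular hyaluronidase that day to 90 U/mL in complete medium, and warm it.
2. Draw each well down to 200 µL minus the vector volume.
3. Pipette in 100 µL of enzyme, add vector and rock gently.
4. Wait at least 48 hours before restarting one-third medium changes twice a week.
5. Determine the GFP-positive share of NeuN-positive cells seven days after addition.

**Cautions:** Anticipate a gain of roughly twenty percentage points with no evident loss of viability. Replication is limited, so confirm this against 0 and 10 U/mL wells, using propidium iodide and Hoechst at three and seven days. Doses of 100 U/mL can be harmful. Cut back if morphology or physiology changes, and do not use this remedy in experiments needing intact perineuronal nets.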